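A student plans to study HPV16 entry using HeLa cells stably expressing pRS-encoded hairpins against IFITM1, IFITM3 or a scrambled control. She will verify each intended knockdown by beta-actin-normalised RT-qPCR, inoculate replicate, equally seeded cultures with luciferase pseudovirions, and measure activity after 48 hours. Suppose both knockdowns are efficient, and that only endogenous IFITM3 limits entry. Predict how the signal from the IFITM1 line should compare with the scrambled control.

If only IFITM3 restricts entry, removing IFITM1 can raise entry only indirectly. The obvious route is cross-silencing, because these short transcripts share much of their coding sequence, and confirming the intended knockdown would not reveal it.

Strong silencing generally needs near-perfect pairing over about 19 to 21 bases. Taking identity in the shared region as roughly 85 to 90%, a typical guide would meet two or three mismatches in IFITM3, and only about 5 to 15% of randomly placed guides would match perfectly. Conserved stretches and tolerated mismatches raise that risk, while choosing a divergent region largely removes it. Cross-silencing is therefore credible, but not the default. For scale, if IFITM3 restricts entry threefold and restriction scales with its abundance, losing 20% would raise the signal only about 15%, whereas losing 80% would roughly double it.

A second concern is that the readout could saturate. Luciferase has a range of several orders of magnitude, and nonreplicating pseudovirions cannot spread through the culture, so a moderate inoculum should preserve differences at 48 hours. A rise in the IFITM3 line would confirm that there is room to detect one.

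The IFITM1 line should give about the same signal as the scrambled control, while the IFITM3 line should give more. This assumes that the IFITM1 hairpin spares IFITM3, which can be checked by aligning its sequence and running IFITM3-specific primers on the same cDNA. An unexpected rise should prompt that check before any restriction is attributed to IFITM1.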